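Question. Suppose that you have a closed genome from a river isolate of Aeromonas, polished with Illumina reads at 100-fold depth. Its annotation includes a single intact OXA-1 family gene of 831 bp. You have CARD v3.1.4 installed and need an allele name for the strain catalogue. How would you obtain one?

Model answer. Sequencing error could mimic an allelic difference, but polishing at this depth makes that unlikely.

Naming by database match can also fail when one reference lies wholly inside another. In this release, OXA-33 and OXA-140 are partial copies of OXA-4, so short reads can tie among them and make one gene look like several. Those labels must then be traced to the full-length allele and confirmed by assembly.

Such a tie requires a query confined to the shared region. Here the query is the entire gene. If it is OXA-4, its 831-base match will outscore the 768-base and 705-base matches to the partial entries.

The ordinary method is therefore sound. Search the complete gene with BLASTN, take the top hit by bit score, and report that allele if it is identical throughout.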